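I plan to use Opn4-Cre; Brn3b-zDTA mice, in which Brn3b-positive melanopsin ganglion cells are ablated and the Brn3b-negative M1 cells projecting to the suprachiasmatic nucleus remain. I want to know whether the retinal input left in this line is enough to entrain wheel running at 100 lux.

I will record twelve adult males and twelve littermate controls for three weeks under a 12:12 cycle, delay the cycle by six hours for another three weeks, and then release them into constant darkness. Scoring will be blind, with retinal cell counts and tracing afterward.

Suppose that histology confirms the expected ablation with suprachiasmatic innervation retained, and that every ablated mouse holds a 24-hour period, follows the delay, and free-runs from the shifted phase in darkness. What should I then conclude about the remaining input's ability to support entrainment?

A 24-hour rhythm under the light cycle would not settle this alone, because light can suppress running without setting the clock. Even following the delay could be masking. The release into darkness separates the two. If the clock had ignored the light, activity should reappear wherever its own drift had carried it. In the outcome I am supposing, it starts from the shifted phase in every mouse, so the clock itself moved.

Could drift have put it there by chance? A period a little over 24 hours could accumulate six hours in three weeks, but that would need twelve mice to land at the same suitable phase after holding steady under the first schedule. That is not a credible alternative. A fixed room cue, such as the husbandry routine, fails too, since the animals followed the lights when the schedule changed.

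Incomplete ablation would be the other serious worry, as surviving Brn3b-positive melanopsin cells could be doing the work. But the counts and tracing come from these same animals and, by supposition, show the expected loss with suprachiasmatic innervation retained. Blind scoring covers bias in picking onsets.

Rods, cones and conventional ganglion cells are still present, and the spared pathway may have adapted as the other cells died. Those points would matter if I claimed that melanopsin phototransduction alone does the job, or that these M1 cells do it unaided in a normal retina. My question is whether the input left in this line is enough, and any rod drive or compensation is part of that input. Likewise, I do not need equal sensitivity or equal speed of re-entrainment to controls to answer it at one stated intensity.

So the straightforward reading holds, and I would be very confident in it. I will conclude that the retinal input remaining in adult male Opn4-Cre; Brn3b-zDTA mice is sufficient to entrain wheel running to a 12:12 cycle at 100 lux, including re-entrainment after a six-hour delay. The experiment can go ahead as designed.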